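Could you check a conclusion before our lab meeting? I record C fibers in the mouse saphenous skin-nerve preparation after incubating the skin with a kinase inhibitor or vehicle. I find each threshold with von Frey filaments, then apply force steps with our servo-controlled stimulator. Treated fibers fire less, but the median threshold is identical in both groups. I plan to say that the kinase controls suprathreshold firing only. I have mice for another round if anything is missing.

Use those mice to measure threshold on a continuous scale. Filaments round each threshold up, and neighbors often differ 1.5- to 2.5-fold, so a 50% rise can leave the median untouched.

1. Center the stimulator on the most sensitive spot and ramp from 0 to 100 mN over 10 seconds under force feedback. Slow the ramp if pilot fibers fire almost immediately, then fix the rate and tip for both groups.
2. Record the measured force at the first evoked spike. Count silent fibers as above the maximum, and keep the old filament values separate.
3. Deliver your sustained steps separately.
4. Report the inhibitor-to-vehicle threshold ratio with its confidence interval. Claim preservation only if it excludes a meaningful shift.
5. Plot firing against force minus each fiber's threshold. Convergence suggests a threshold shift, while a shallower treated slope suggests reduced gain.

The evidence that ramps are more sensitive is indirect, so check by applying both methods to the same fibers. At lab meeting, say that firing fell, filaments detected no threshold change, and an effect on threshold remains unresolved.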